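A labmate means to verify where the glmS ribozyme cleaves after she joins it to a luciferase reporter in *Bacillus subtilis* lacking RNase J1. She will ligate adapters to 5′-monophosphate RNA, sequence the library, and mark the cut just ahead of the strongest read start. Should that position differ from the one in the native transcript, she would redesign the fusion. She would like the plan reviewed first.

This plan could make her discard a good construct. The ribozyme leaves a 5′-hydroxyl that ligation misses, and in RNase J1-deficient *B. subtilis* the glmS peak appears two nucleotides beyond the true end.

She should find the original end with Rend-seq, an end-enriched sequencing method based on cDNA circularization, using 25 seconds of fragmentation and 15–45-nucleotide fragments. Since shifted ends can appear there too, she should also map the upstream fragment's 3′ end. That takes Rend-seq with T4 polynucleotide kinase dephosphorylation, in a reporter strain lacking PNPase, RNase R, RNase PH and YhaM. The cut lies where the ends abut.

"But what moves the peak?" she asks. "And does your advice fall apart if you're wrong about that?"

Probably something trims the hydroxyl end and leaves a monophosphate, but the activity hasn't been identified. The advice holds either way, because it measures both sides of the cut without assuming a mechanism. She should map both ends and redesign only if the confirmed bond has moved.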